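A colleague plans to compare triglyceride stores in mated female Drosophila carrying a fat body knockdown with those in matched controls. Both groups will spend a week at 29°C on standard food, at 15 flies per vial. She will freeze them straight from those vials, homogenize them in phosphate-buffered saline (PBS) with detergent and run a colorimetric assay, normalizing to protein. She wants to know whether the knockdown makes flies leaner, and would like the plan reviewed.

Females, 29°C and PBS together bring a known problem to mind. When flies are starved for days, the medium beneath them can change how long they live. Females of at least one genotype die earlier at that temperature on PBS-based medium than on 2% agar with the minerals and buffer of the chemically defined holidic diet, where they survive for up to about ten days. That is why mineral agar is the default for long fasts, and why a claim that flies died with empty stores needs triglyceride and glycogen measurements near death.

Her flies, however, go directly from food to the freezer. They never sit on a starvation medium, and PBS touches them only after they are dead. She has no late sampling day to protect, and she is measuring fat directly instead of inferring it from survival. Mineral agar would have no role here.

With age-matched groups, replicate vials and the normal assay standards and blanks, her design answers her question. She should go ahead as planned.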